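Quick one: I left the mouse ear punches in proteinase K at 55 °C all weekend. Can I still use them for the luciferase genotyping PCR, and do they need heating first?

Yes, they should be fine. A weekend at 55 °C does little harm to DNA for a short genotyping PCR.

Do heat them first, at 95 °C for 10 minutes, because any surviving proteinase K will digest your polymerase. Top up any evaporated tubes with water, spin down the hair and debris, and use about 1 µl of supernatant in a 25 µl reaction. If your lysis buffer contains SDS, precipitate the DNA first or dilute it heavily, since SDS inhibits PCR.

Include a known positive, a water blank and primers for an endogenous gene, so a failed reaction isn't scored as a luciferase-negative mouse. If the control band is missing, try a 1:10 dilution of the lysate.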